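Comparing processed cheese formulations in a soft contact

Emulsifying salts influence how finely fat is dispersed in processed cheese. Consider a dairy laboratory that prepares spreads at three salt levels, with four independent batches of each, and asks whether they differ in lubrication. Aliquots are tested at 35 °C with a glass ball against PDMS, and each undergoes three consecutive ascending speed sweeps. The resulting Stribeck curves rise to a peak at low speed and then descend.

Sort the records by sweep number before doing any averaging. The curve that characterises a spread comes from sweep one of aliquots loaded fresh, without running-in. Average these within each batch, then report the mean and standard deviation across batches. Make comparisons at the peak and at previously selected speeds.

Order matters because the contact seems to destabilise the cheese, leaving fat on the surfaces. Subsequent peaks tend to be lower and narrower, to a degree that varies with composition. Including them can therefore blur the effect of the salt, however repeatable they look.

Sweeps two and three, each averaged on its own, serve as a stability test. Compute (μ₁ − μ₃)/μ₁ from every aliquot's first and third peak heights. No standard value exists, but a shear-stable spread should combine a low result with a steady peak width and a raw first sweep free of dips.

Support for this mechanism comes from curve shapes, and microscopy before and after sliding offers a direct check. When the sheared film is itself of interest, the later sweeps are the appropriate data.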